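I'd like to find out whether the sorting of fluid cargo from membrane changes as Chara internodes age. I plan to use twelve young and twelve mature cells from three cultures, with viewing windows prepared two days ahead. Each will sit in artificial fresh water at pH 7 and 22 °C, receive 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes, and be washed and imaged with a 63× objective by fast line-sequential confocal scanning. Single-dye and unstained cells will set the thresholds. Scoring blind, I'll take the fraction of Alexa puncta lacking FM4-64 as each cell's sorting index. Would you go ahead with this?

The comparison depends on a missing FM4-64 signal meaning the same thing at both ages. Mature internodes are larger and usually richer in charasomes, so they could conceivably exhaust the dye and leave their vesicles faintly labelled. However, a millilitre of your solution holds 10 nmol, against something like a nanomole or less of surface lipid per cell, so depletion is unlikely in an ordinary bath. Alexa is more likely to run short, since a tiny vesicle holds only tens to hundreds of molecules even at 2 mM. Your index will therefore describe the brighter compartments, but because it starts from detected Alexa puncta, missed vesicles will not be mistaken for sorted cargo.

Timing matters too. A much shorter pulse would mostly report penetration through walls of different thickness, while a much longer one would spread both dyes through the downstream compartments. What shows that ten minutes is long enough to escape the first problem? Nothing in the design does. Alexa is anionic and FM4-64 is cationic, so a negatively charged wall could deliver them at different rates. Vesicles formed while only Alexa was plentiful would count as sorted, and a wall that changes with age could create a reproducible difference between your groups. Thresholds and blind scoring would not catch that.

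I would therefore not rely on the warm pulse alone. Cold should halt endocytosis while letting both dyes diffuse inward, so load cells of each age with the mixture on ice, taking about 45 minutes as a starting point, then wash cold and rewarm. Compare them with warm-pulsed cells at the same chase time, and image one straight after the cold wash to confirm that uptake had stopped. If the Alexa-only fraction largely disappears with cold loading, report a probable staining effect. Only an age difference that survives equilibration would be a candidate for sorting.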